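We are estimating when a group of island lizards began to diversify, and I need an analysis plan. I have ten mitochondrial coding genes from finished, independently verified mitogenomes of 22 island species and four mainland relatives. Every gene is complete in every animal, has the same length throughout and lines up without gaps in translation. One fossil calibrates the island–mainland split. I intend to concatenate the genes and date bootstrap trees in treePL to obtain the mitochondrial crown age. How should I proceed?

Your genes are complete and gap-free in all 26 animals, including the mainland relatives, and that keeps the job simple. With one calibration outside a clade, I would often ask for dates from several alignments and completeness filters. Uncertain outgroup alignment or patchy recovery can change the crown's depth relative to the calibrated node, and bootstraps cannot detect that. In your data, sensible aligners will return the same columns, every completeness threshold will retain the same animals, and the assemblies are already verified. You would be dating the same matrix repeatedly, so follow your original plan.

1. Concatenate the genes in frame, and select substitution models with partitions by codon position.
2. Infer a maximum likelihood tree and root it. Check support for the crown and calibrated nodes, and look for saturation at third positions.
3. Generate a few hundred bootstrap replicates and estimate their branch lengths on that topology.
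4. Give treePL the site count and justified minimum and maximum ages for the calibration. Prime the optimizer and choose smoothing by cross-validation.
5. Date the best tree and every replicate, confirming that repeated optimizations agree.
6. Repeat the dating across the plausible calibration ages and with another clock model, as you would for any analysis resting on one fossil.
7. Report the crown estimate with the central 95% of bootstrap ages, and show the calibration and clock results alongside it.

Give the fossil the most attention, because your crown age will scale roughly in proportion to the age assigned to that split. State that the bootstrap interval measures site sampling under the chosen calibration and models. Finally, keep calling the result a mitochondrial crown age, since these linked genes share one genealogy, which may differ from the history of the species.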